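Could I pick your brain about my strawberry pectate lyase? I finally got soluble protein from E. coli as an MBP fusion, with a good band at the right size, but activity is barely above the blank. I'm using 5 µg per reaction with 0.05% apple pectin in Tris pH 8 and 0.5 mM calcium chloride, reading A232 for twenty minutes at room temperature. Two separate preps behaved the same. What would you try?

I'd first swap the apple pectin for polygalacturonic acid. Apple pectin is usually heavily methylated, and plant pectate lyases generally prefer unesterified stretches. Try 0.2% in 50 mM Tris, pH 8.5, at 30 °C, with calcium at 0.25, 0.5 and 1 mM, since much more can gel the substrate. Plant enzymes can be slow, so use 5 and 25 µg and follow them for an hour or two. If your column buffer contained EDTA, desalt first, as it could be taking up the calcium.

Run a commercial pectate lyase alongside, plus boiled enzyme and EDTA controls. If the commercial enzyme also looks flat, the assay is at fault, so check that you're using quartz or UV-transparent plastic and that the starting absorbance is below about 1.

If only yours stays flat, suspect misfolding, because MBP can keep a badly folded partner soluble. Elution in the void volume on size exclusion would support that. Try SHuffle cells at 16 °C to help disulfides form, with secretion from Pichia as the fallback. If it runs as a monomer, cleave off the MBP and retest, and check that the construct omits the native signal peptide.

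Before recloning, try an overnight incubation with an MBP-only control, spinning before you read it. That can reveal activity too slow for twenty minutes.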